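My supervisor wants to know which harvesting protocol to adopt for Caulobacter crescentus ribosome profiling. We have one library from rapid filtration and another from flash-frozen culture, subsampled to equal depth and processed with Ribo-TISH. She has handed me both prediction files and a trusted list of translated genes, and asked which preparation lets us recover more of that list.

The winner could depend on my definition of a hit. With bacteria, this caller mostly emits short ORFs lying within real genes. If I accept any contact, a library could win just by yielding more of those. Insisting on the annotated stop won't help, because every internal in-frame start leads to that same stop.

My main score will therefore be the fraction of trusted coding regions returned by `bedtools intersect -u -s -f 0.7 -r -a trusted.bed -b library.bed`. The 0.7 discards calls covering too little of a gene, and `-r` discards calls that are much too long.

I'll repeat at 0.01 and 0.9, giving three numbers per library. The first only tells me that something was called there, while the last requires nearly the right length. A wide gap sends me to the genome browser to see whether the lost matches are truncated calls or neighboring genes.

The middle cutoff is a convention, so I'll note whether the ranking changes across cutoffs. If both libraries yield mainly fragments, I'll try DeepRibo or REPARATION before recommending a protocol.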